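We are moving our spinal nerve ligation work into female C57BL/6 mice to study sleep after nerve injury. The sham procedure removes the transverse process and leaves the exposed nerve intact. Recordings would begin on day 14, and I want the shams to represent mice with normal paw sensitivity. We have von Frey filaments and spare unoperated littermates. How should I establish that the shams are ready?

Most people would confirm that up-down thresholds had returned to baseline. That leaves stronger forces untested, and sham-operated rats can remain hyperalgesic there despite normal thresholds and weight bearing. The rat evidence is slim and varies by lab, so check whether it applies to your mice.

Choose a mouse-appropriate filament range extending well past withdrawal, noting passive paw lifting. Test both hind paws preoperatively and on day 14, including the unoperated littermates. Work upward, giving five touches per filament at least five seconds apart. Record 0 for no reaction, 1 for slight contraction, 2 for withdrawal, 3 for retreat and 4 for licking or biting.

Interpolate the force where each paw's preoperative mean reaches 1.2. From there to your strongest filament, find the area under max(mean − 1.2, 0) in both sessions. Calculate the increase, flooring it at zero while keeping signed values for inspection.

The deciding comparison is operated-side sham change against littermate change. Its confidence interval should exclude an excess that is meaningful given littermate retest variability. If it does not, postpone and retest, or call the shams surgical controls.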